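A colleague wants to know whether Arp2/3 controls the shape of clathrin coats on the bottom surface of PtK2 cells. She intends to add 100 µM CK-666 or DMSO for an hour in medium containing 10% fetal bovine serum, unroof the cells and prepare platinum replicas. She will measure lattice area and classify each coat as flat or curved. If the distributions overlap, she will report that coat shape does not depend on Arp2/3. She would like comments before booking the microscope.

The imaging suits the question, but the treatment cannot support the proposed negative conclusion. In cultured mammalian cells, abundant branched actin can persist through CK-666 exposure in 2–10% serum. Her coats could look normal because they still have the networks she meant to remove. The main revision is to use conditions that inhibit strongly in PtK2 cells.

1. Let the cells attach, then keep them for about 18 hours in DMEM containing 0.1% fetal bovine serum.

2. Change to L-15 containing 0.1% serum and 200 µM CK-666, and incubate for 4 hours.

3. Take control coverslips through both incubations, substituting the same volume of DMSO for the drug. Low serum with DMSO enlarges flat lattices too, although much less than the drug does. A fully fed control would therefore exaggerate the drug's effect.

4. Prepare the replicas and, in each group, score the fraction of lattices in contact with branched actin. Disregard unbranched filaments, which CK-666 leaves behind. This count matters because even the revised treatment spares some branches.

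5. Measure area and curvature as planned, comparing treated cells with the starved controls.

She should expect most lattices on the attached membrane to lack branched actin after treatment. Flat lattices become larger and more frequent under these conditions, while curved ones become scarce. Should her coats look unchanged with branches still common around them, the inhibition would be too weak to exclude a role for Arp2/3.

Complete medium can still reveal an effect, and a clear change there would be worth keeping. However, she wants an experiment that she can interpret whichever way it comes out. I recommend booking the microscope for the low-serum pair and scoring the actin before the coat shapes.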